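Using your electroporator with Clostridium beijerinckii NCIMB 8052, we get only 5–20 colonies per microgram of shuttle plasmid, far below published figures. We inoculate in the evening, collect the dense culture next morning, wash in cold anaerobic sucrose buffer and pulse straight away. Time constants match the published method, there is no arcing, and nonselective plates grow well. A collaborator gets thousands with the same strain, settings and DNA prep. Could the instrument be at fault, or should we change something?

The instrument is unlikely to be at fault, and I'd change the harvest stage first. A dense overnight culture is probably stationary or heading into sporulation, and such cells transform poorly even though they grow well on nonselective plates. Normal time constants without arcing suggest that the pulse is fine.

Dilute the overnight culture about 1:10 to 1:20 into warm, fully reduced 2×YTG and harvest at an OD600 of about 0.6, usually three to five hours later. The cells should be motile, slender rods, without swollen forms or spores. To keep a morning start, set up serial dilutions in the evening and use whichever is still in exponential growth. Pulse your usual culture alongside, with the same DNA and settings, to confirm the cause.

If that doesn't close the gap, look at oxygen exposure. Reduce buffers and plates at least overnight, leave cuvettes in the chamber too, and centrifuge in sealed tubes. Then compare recovery and selection with your collaborator's, allowing about three to four hours in warm medium and matching their antibiotic concentration. If numbers stay low, restart from spores or their stock, because this strain degenerates with repeated subculture.

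To settle the instrument question, pulse one batch of cells on your unit and on a borrowed one. If yours is consistently much worse, have its output and cuvette holder contacts checked.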